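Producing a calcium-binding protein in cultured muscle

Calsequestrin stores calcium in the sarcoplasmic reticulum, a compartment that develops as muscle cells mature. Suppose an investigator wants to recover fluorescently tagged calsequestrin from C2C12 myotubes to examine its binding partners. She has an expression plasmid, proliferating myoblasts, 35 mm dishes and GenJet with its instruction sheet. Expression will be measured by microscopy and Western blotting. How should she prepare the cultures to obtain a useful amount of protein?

She should deliver the plasmid to attached, nearly confluent myoblasts and begin differentiation that same day. The manufacturer's procedure, in which trypsinized cells are transfected in suspension, leaves many cells rounded and yields few myotubes with little expression. Detachment and concentrated polymer may stress cells that need close contact to fuse, although this is unproven. Plating more cells does not help, and transfecting mature myotubes also fails.

1. Seed 300,000 myoblasts per dish and allow about 36 hours to reach 95% confluence.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM. Let complexes form for 15 minutes at room temperature.
3. Replace the culture medium with another 200 µL of serum-free DMEM and drip on the complexes. Keeping these portions separate lets the complexes form at high concentration while still providing enough liquid to cover the cells.
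4. Incubate at 37°C for 20 minutes. Doubling the exposure or dose offers no clear benefit.
5. Add 2 mL warm growth medium and incubate for 3.5 hours.
6. Rinse with PBS. Add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew this medium daily and harvest on day 7. Expression tends to plateau around then, and older monolayers may detach.

For 60 mm dishes, use 600,000 cells and 2.5 times the DNA and volumes.

Look for elongated myotubes in brightfield. Photograph five random fluorescence fields at fixed settings, compare cultures by fluorescent area multiplied by total intensity, and confirm by Western blot.

Support for this procedure is limited to one tagged myosin fragment, and the 3.5-hour interval is not a proven optimum. For calsequestrin, she should therefore choose the final harvest day from her own time course.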